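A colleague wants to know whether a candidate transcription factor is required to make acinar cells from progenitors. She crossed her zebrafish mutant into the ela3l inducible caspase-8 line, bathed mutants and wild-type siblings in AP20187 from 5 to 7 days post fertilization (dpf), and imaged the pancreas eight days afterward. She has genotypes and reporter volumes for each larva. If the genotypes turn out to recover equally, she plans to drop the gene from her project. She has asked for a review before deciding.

These data cannot justify dropping the gene. The drug was given while acinar tissue was still in rapid developmental growth, when ablation leaves roughly one part in twenty behind. That remnant soon divides. A mutant unable to make acinar cells from progenitors could therefore refill its pancreas from survivors and appear normal.

The essential correction is to repeat the experiment after proliferation has fallen, using 5 µM AP20187 at 7–9 dpf. Loss should then be virtually complete.

Because the mutation might delay development, she should verify the timing in each genotype. Successive 48-hour EdU exposures in untreated larvae will show when division slows, and small ablations before and after that age will show whether waiting helps.

She also needs earlier observations, since complete and incomplete ablations reach similar volumes by day 8. She should collect on days 0, 2, 4, 6 and 8 after washout, with EdU present for the previous 48 hours, and divide each treated volume by that of untreated fish of the same age and genotype. Days 2–4 are the test of completeness, as clearance is unfinished on day 0. Counts with a nuclear reporter will separate cells from glowing debris, and ela3l and trypsin qPCR will provide independent confirmation.

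Up to day 4, hardly any reporter-positive cells should contain EdU. Frequent double labeling calls for a later start. A stronger dose would miss cells that have not yet switched on the transgene, which is the probable route of escape.

She can then ask whether mutants share the wild-type surge at days 6–8. Adding a ptf1a reporter will show whether they retain the half dozen or so ela3l-negative cells in the pancreatic head that are thought to drive it. That origin awaits permanent lineage tracing, and the window itself has not been optimized, so she should report her completeness checks alongside the genotype comparison.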